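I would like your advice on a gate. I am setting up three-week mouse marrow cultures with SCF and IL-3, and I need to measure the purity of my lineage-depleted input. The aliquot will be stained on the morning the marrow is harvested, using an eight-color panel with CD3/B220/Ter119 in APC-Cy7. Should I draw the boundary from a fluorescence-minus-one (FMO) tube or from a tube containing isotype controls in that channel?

The usual choice is the FMO, whose weakness is that it cannot show binding by the antibodies left out. That matters after prolonged IL-3 culture, when accumulated mast cells can stain nonspecifically and look dimly lineage-positive. Such samples need matched isotype controls in the otherwise complete panel, with the gate raised wherever they exceed the FMO.

Your aliquot, however, is taken on harvest day, before any mast cells have accumulated. The FMO covers the autofluorescence and spillover spread in your eight-color panel. Use it for this purity check.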